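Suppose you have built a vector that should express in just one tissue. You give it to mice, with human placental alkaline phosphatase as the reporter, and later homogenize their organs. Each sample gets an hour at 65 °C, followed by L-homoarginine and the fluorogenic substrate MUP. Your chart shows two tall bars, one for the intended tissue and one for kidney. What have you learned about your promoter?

Most of you would say it leaks, since heat and inhibitor should have silenced the mouse's own enzymes. But kidneys can give that tall bar without ever encountering a vector. Consider it probable background until you have two things. First, treated kidneys must read above identically processed kidneys from several mice given only vehicle. Second, tissue staining or reporter mRNA must confirm expression. Without those checks, the kidney question stays open. The evidence for this background is limited, and its size is uncertain, so measure it in your own animals.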